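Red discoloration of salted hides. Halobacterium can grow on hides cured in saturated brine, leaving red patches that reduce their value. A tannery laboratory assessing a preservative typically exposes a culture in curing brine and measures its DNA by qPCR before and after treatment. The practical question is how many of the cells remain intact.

Dead cells retain amplifiable DNA, and propidium monoazide (PMA) masks it poorly in brine. Transfer cells to 2 M NaCl, 25 mM KCl and 15% sucrose, then disaggregate their S-layer with 5 mM EDTA. The sucrose-supported spheroplasts retain their live signal. Photoactivate with 50 µM PMA and amplify approximately 580 bp. Each cycle of PMA-induced delay beyond the live control's halves the intact estimate. Dead-cell suppression exceeding ten cycles requires both measures: omitting EDTA leaves about six, and short amplicons about three. Evidence covers one strain, so validate others with live and killed controls.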